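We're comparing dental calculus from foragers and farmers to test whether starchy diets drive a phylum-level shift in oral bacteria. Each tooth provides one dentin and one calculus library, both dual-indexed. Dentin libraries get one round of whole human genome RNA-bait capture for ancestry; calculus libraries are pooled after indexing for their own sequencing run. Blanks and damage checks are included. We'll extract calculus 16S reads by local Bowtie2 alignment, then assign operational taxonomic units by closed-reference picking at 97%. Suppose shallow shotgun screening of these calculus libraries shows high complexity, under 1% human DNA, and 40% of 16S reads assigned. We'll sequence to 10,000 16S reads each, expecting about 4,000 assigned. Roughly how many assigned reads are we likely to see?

The expected count is the number of extracted 16S reads multiplied by the fraction assigned. The issue is whether the 40% measured in screening will carry over to deeper sequencing.

A change in library composition could prevent this. Human bait capture would deplete bacterial sequences, but it is applied only to the dentin libraries. The calculus libraries are separately indexed and have their own run, so captured material does not enter their pool. The libraries being sequenced are the ones that were screened, and human DNA below 1% takes up negligible capacity.

Short, damaged fragments could also lower assignment. Local alignment can recover reads that only partly overlap 16S, and these, along with deaminated reads and taxa missing from the reference, may fail a 97% threshold. However, those losses are already included in the measured 40%, so subtracting them again would count them twice. Closed-reference picking also compares each read with a fixed database, which means that a read's chance of assignment does not depend on sequencing depth.

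Library exhaustion is the remaining concern. If 16S makes up roughly 0.1–0.2% of shotgun reads, reaching 10,000 requires about 5–10 million reads per library. High complexity makes heavy duplication unlikely at that depth. Since the target is defined in 16S reads, a lower 16S fraction would raise the sequencing cost without changing the assigned count.

The calculation is therefore 10,000 × 0.40 = 4,000. The binomial standard deviation is √(10,000 × 0.40 × 0.60), or about 49 reads. Uncertainty in the screening estimate is probably larger. If it rested on 500 16S reads, for example, the 95% range would be about 3,600–4,400. Individual libraries may vary further with preservation and community composition.

With the same read processing as in the screen, the likely yield is about 4,000 assigned reads per calculus library, and sequencing can proceed as planned.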